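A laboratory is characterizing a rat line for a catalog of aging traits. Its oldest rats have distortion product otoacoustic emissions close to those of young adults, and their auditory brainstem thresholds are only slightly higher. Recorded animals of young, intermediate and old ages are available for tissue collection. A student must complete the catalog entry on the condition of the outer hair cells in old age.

**1. Do the recordings justify entering "little cell loss"?**

They do not, because emissions can persist through extensive loss. In old mice with good hearing, amplitudes can remain almost youthful when about half to three quarters of the outer hair cells are gone from the place assigned to that frequency. Brainstem thresholds may give little warning. Loss can begin apically, so low and middle frequencies deserve the most caution. The explanation is unsettled: survivors may suffice, basal cells may contribute, or the frequency map may be imperfect. The evidence is limited to males of one mouse strain, and only counting will show whether these rats behave similarly.

**2. How should the student measure survival?**

She should collect the recorded cochleae at all three ages and label whole mounts with phalloidin and a hair cell marker such as myosin VI. She should sample from apex to base, noting distances from the apex and covering every place the entry will describe. A healthy base cannot represent the rest. In each field, she should count inner and outer hair cells separately along 100 micrometers, adding fields if loss is patchy. Percent survival is 100 × old density / mean young density at the same place in the same line.

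**3. What should she do if the counts and emissions disagree?**

She should compare survival with amplitude change frequency by frequency, then check the rat frequency map and adjacent fields wherever they conflict. Normal emissions are no reason to discard a low count. Scanning electron microscopy can show the survivors' bundles, and quieter stimuli, presented before tissue collection, may expose a deficit. Weak emissions with full counts are also possible, since living cells can malfunction. The entry should report function and survival separately. If she obtains no histology, it should say that amplitudes were maintained at the tested levels, survival was not assessed, and substantial loss remains possible.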